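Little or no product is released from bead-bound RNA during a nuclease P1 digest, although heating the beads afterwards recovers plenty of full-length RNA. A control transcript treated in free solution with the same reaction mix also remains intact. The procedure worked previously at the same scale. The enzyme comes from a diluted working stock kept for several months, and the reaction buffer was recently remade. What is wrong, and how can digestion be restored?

The likeliest cause is that the diluted nuclease P1 has lost activity, with the remade buffer a close second. Failure in free solution shows that the problem lies in the reaction mix, so bead accessibility doesn't explain it.

Dilute enzyme can deteriorate through adsorption and freeze-thaw cycles, so make a fresh dilution from concentrated stock or a new vial. The buffer could have the wrong pH or be depriving P1 of the zinc it needs. Remake it as 20 to 50 mM ammonium acetate, pH 5.0 to 5.5, with about 0.1 mM zinc chloride, and exclude EDTA, citrate and phosphate.

To distinguish them, test old and fresh enzyme in both the suspect buffer and a fresh or supplier's buffer. Use 1 µg of control transcript and your usual enzyme amount for 30 minutes at 37°C, then run a denaturing gel. Failure will follow the faulty component. If all four fail, try a new enzyme lot, fresh water and desalted RNA to remove any carried-over chelator. Check unit definitions if you change supplier, as they differ greatly.

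Your recovered RNA is intact and can be digested once the control works, although heating may have removed labile groups such as aminoacyl esters. In future, store concentrated enzyme in small aliquots at −20°C and dilute it on the day.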